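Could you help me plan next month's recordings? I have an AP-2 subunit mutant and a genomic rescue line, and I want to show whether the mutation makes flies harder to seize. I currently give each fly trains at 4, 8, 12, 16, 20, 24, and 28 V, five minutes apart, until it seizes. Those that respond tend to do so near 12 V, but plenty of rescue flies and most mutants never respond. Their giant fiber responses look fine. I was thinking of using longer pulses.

A train that causes no seizure can still change the fly. It can apparently suppress later seizures despite your rests, and unequally across genotypes, so your quiet mutants may have ordinary starting thresholds. Support for this is still slim, so test it before altering pulse width.

1. Pilot 20, 24, and 28 V in fresh flies, which starts well above your typical responder.
2. Randomly allocate each line between that schedule and your current one, keeping the trains, rests, and giant fiber checks.
3. Score the proportion seizing, and compare lines within schedules by Fisher's exact test.
4. Subtract the high-start mutant-minus-rescue difference from the low-start one. The standard error is approximately √Σ[p(1−p)/n], using each group's proportion p and size n. Twenty flies per group will reveal only large interactions.
5. Add high-start flies that wait 20 minutes, matching your four omitted steps, to control for time mounted.

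Claim reduced baseline susceptibility only if the mutant resists both schedules. If skipping the weak trains restores its seizures, don't assign non-responders thresholds above 28 V.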